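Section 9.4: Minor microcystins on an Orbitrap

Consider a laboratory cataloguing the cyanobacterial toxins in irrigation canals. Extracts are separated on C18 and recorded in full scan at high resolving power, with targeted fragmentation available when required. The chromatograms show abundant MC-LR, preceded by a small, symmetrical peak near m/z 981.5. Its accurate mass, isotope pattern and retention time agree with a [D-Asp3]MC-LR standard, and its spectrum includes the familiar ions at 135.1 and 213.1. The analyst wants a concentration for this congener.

Integrating the precursor is insufficient, because no resolving power separates ions of identical formula. MC-LR may be accompanied by dmAdda variants, isomers of [D-Asp3]MC-LR that lack an Adda backbone methyl. Some coelute with it and produce both familiar fragments, inflating an apparently well-confirmed result.

Selectivity must come from fragments that reveal where the methyl is missing. Isolate 981.5 in parallel reaction monitoring, quantify the product at 539.3, and qualify with 375.2, adding 599.4 for confirmation. Center narrow extraction windows on the accurate masses seen in the standard. The variants instead give 553.3, 361.2 and 585.3, so look for these together beneath the peak. Verify separation from [Dha7]MC-LR, which also yields 539.3 and runs near MC-LR.

Next, calculate concentrations in real extracts from separate calibrations of 539.3, 375.2 and 135.1. The first two should match, while an excess from the third suggests extra isomers. Base quantitation limits on the weaker, selective ions.

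The variants' prevalence is poorly known, and their assignments lack authentic standards, so each laboratory should validate the fragments and elution order locally.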